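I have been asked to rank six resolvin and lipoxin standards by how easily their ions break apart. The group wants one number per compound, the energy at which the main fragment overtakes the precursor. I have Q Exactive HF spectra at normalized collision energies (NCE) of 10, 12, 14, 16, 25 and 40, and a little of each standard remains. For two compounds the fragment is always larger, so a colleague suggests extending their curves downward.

Four of those six settings lie below NCE 18, where this instrument often returns practically the same mediator spectrum. I may have only three distinct energies. I will compare replicates at 10, 18 and 20, looking higher if all agree and keeping the low points if 10 and 18 differ. Any plateau counts once. The remaining standard goes on two-unit steps just above its edge, and I will read fitted crossovers only there. Compounds whose fragment already dominates on the plateau get marked unresolved, because extrapolating would invent an order between them.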